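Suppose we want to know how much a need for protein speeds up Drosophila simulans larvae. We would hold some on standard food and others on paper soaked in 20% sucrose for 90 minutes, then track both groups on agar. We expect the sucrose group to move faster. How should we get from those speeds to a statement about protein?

Start from what the treatment changes. Foraging third-instar D. melanogaster treated this way drink about twice as much, and plain water returns their crawling to about fed speed, so thirst is the likely driver. That is reason to check in D. simulans.

Assume, for this derivation, that the contributions add:

Sucrose speed − fed speed = P + W + S.

Here P is protein hunger, W is water balance and S is sugar load. This subtraction cannot isolate P.

Now split one sucrose batch onto water or fresh 20% sucrose for 15 minutes, with identical brief rinses, and handle fed larvae equally. Both halves still lack protein and share the same handling and time, so those terms cancel:

Fresh-sucrose speed − water speed = the part of W + S that water reverses.

Recovery only on water therefore points to water balance or sugar load, without separating them. Recovery in both halves points to handling or time, while recovery in neither makes refeeding protein the next test.

Collect these three speeds, measure drinking in a 15-minute dye assay, and leave whatever water reverses out of any claim about protein alone.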